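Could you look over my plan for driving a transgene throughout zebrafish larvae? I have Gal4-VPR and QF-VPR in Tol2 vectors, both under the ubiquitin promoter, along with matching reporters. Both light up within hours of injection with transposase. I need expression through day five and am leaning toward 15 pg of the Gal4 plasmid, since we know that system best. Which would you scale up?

Equal early brightness can hide very different survival. With sustained, ubiquitous expression through Tol2, Gal4's DNA-binding domain is far more toxic than QF's, even when both carry VPR. At 15 pg, expect almost no Gal4-VPR larvae by day five, while most QF-VPR larvae should live. Scale up QF-VPR, after checking a few doses with transposase through day five, because thresholds may differ in your hands. If you must keep Gal4, test an inducible or tissue-specific promoter. Injecting extra embryos would yield only rare survivors that probably express little driver.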